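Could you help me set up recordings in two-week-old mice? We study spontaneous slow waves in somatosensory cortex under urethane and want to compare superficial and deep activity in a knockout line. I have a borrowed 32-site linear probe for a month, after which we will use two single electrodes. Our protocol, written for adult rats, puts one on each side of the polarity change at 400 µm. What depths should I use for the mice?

Use the borrowed probe to measure those depths in mice of exactly this age. Scaling the rat protocol by brain size assumes that anatomy fixes the reversal, but it depends on which synaptic currents dominate.

In rat hindlimb cortex under urethane, adult delta reverses near 400 µm and is most negative in layer V. At days 14–16, despite similar layer thicknesses, it reverses gradually around 750–900 µm, in layers IV–V, and is most negative in layer VI, because middle-layer currents are immature. That evidence is limited and does not supply mouse coordinates, but it warns that both your electrodes could end up above the reversal.

Record several pups of each genotype across the full cortex, using a neck reference. Align the contacts to the pia and compute mean squared voltage at 0.5–3 Hz. Locate each trough and check that simultaneous waves have opposite signs across it. Take the median and spread, then place your electrodes well above and below that range. Confirm their layers from marked tracks, corrected for tissue shrinkage.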